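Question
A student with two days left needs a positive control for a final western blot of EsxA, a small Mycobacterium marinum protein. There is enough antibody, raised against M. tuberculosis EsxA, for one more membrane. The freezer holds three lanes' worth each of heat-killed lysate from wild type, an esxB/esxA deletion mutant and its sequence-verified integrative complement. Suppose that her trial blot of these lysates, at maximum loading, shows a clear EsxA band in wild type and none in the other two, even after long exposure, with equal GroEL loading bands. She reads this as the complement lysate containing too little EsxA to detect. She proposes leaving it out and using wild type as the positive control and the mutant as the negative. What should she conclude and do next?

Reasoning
The proposal rests on the wild-type band being EsxA. Its identity has not been measured directly, and the complement, which would ordinarily confirm it, is blank.

The strongest alternative is that an antibody raised against the M. tuberculosis protein recognises something else in M. marinum, and that this protein was lost through a polar effect or secondary mutation in the deletion strain. Restoring esxB and esxA would then restore no band. However, this requires the antibody to miss its intended target while clearly detecting another protein that happens to disappear with it. EsxA is known to be highly similar in the two species, so real recognition is far more likely.

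A blank complement is much easier to explain. Sequence verification establishes that the construct is correct, but says nothing about how much protein accumulates. An integrated copy may be weakly expressed, or its product may be degraded or exported. The trial cannot distinguish these possibilities, and the choice of control does not depend on which is true.

Technical explanations fare poorly. Equal GroEL argues against underloading. Destruction by heat killing, or passage of a small protein through the membrane, should also have removed the wild-type band. A local transfer fault is possible, but even that would leave wild type as the only demonstrated positive. Loading and exposure are already at their limits, so repeating the complement offers little, and a separate troubleshooting blot would consume the last antibody.

Her reading is very probably right: this complement lysate contains too little EsxA to detect under these conditions. That is a statement about the lysate and makes no claim about functional rescue. Even if the trial came out of the three lanes' worth, enough of each control remains. She should omit the complement and run the final membrane with wild type as the positive and the deletion mutant as the negative.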